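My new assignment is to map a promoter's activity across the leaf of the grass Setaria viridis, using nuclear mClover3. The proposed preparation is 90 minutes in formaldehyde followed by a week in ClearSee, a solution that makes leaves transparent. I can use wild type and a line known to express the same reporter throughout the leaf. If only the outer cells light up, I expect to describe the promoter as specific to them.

I need to know that the inner cells could have shown a signal. In rice leaf blade mesophyll, nuclear mClover3 is hard to detect after this preparation, and needs surface scraping plus three hours of fixation. A similar loss in Setaria would give me a false expression pattern.

I will therefore divide a known positive leaf into live, fixed-only and cleared pieces. The uncleared ones get a razor scrape just before imaging, because the intact surface scatters light. Each is compared with identically handled wild type at equal depth and settings, at both the centre and the cut edge. If inner nuclei stand out throughout, the preparation stays. If they fade on clearing or persist only at edges, I will try scraping before a three-hour fixation.

My benchmate asks, "Can you count on that working in Setaria?"

No, it works in rice, and this grass needs its own answer. I will repeat the comparison after the change. If that fails, or fixation alone removes the signal, I will map the promoter in live leaves.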